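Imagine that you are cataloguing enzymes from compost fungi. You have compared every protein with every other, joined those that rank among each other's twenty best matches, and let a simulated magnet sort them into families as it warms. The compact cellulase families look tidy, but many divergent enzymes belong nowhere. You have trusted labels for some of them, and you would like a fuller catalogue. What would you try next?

Most people raise the neighbour count, rerun everything and blame any new errors on the stragglers. But your tidy families gain links too. They can suffer most of the damage while the stragglers land mostly correctly. The evidence is narrow, so check by scoring retained, gained and lost proteins separately.

To avoid that damage, start with two neighbours. Freeze the clusters that melt without splitting, and let each one's most central member stand in for it. Cluster those representatives with the unassigned proteins at six neighbours, then repeat at twenty, sixty-four and all, stopping when additions become unreliable.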